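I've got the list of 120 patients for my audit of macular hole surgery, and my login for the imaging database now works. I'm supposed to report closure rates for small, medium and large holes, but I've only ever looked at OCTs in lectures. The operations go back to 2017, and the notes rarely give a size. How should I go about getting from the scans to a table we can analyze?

Measure each hole yourself on the last OCT before surgery, then judge closure on a postoperative scan. Start with ten cases alongside a retinal surgeon or experienced imager, including some from 2017, since older scans may be archived or from another machine. Agree on the rules first, usually including only first operations for idiopathic full-thickness holes and listing lamellar, traumatic and highly myopic cases as exclusions.

The measurement you need is the minimum linear diameter. Scroll through the scans to the slice where the hole is widest, then measure the narrowest gap between its edges on that slice, parallel to the retinal pigment epithelium (the bright band beneath the hole). This is usually around mid-height. Avoid the flared base and ignore any floating cap of tissue. Use the viewer's own calipers, because exported images can lose their scale, and save a screenshot of each measurement. The standard groups are small at 250 µm or less, medium at over 250 up to 400 µm, and large at over 400 µm.

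Holes are often oval, so horizontal slices tend to read smaller than radial (spoke pattern) scans, which can catch the widest direction. Group by unadjusted horizontal values for consistency across years and with published benchmarks, noting the radial value too where available. Flag horizontal readings within about 40 µm below a cutoff as possibly belonging in the next group.

Finish measuring before looking at outcomes. Then use the scan nearest three months after surgery, and before any reoperation, counting the hole as closed if retinal tissue bridges the fovea. A small pocket of fluid beneath that bridge still counts as closed, but flat edges with bare pigment epithelium between them do not. If there is no scan, use the documented clinical outcome and flag it, or record it as unknown.

Keep one row per eye, with study ID, side, scan and surgery dates, device, scan pattern, diameter, surgical technique, gas, primary closure, reoperation, final closure, and acuity before and after. Calculate the size group by formula and store identifiers separately. Allow about ten minutes per case, and have a colleague independently remeasure twenty.

Your final table should give the number closed out of the number assessed in each group, with percentages, Wilson 95% confidence intervals and missing cases. Expect over 90% for small and medium holes, and somewhat less for large ones.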